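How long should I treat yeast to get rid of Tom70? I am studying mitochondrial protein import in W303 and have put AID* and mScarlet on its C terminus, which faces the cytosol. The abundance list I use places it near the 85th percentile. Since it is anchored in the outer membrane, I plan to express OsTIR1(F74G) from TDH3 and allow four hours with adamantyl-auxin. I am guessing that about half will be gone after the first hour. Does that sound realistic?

Depletion curves stop improving once the receptor is no longer limiting, and in budding yeast the moderate ADH1 promoter already reaches that point. TDH3 adds no speed. It can lower your protein before the experiment begins and yet leave a larger residue at the end, so use ADH1.

Your guess is probably too pessimistic for that strain. Proteins of this abundance, including those in organelle membranes, can lose around 90% in half an hour and more than 95% in an hour. Waiting four hours would mainly invite secondary effects.

Those figures come from few proteins, so check Tom70 itself. Add 0.5 µM adamantyl-auxin to growing cells and measure at 0, 15, 30, 60, 90 and 120 minutes. With F as your signal and B as untagged background, the fraction left is (F(t) − B)/(F(0) − B). A tagged strain without receptor, N, gives basal loss as 1 − (F(0) − B)/(N − B). If more than 10% persists, compare ADH1 with the weaker RNR1 promoter before trying extra receptor or mitochondrial targeting.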